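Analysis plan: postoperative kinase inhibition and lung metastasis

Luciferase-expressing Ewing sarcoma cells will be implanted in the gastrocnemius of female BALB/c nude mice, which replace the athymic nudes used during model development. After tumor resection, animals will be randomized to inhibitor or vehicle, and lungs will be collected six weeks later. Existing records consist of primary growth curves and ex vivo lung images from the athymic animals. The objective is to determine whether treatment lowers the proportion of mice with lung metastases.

The natural first choice is to power on the historical proportion of luminescent lungs, reduced slightly for the new strain. However, that proportion is incidence multiplied by detection sensitivity, which depends on lesion size. BALB/c nudes may develop metastases about as often, yet have deposits so small that both arms read zero, whatever the enrollment.

**Primary endpoint.** We will therefore score histological incidence from the outset. We provisionally expect metastases in 50–60% of controls and luminescence in almost none.

**Pilot.** These expectations rest on limited evidence, and results are mixed across laboratories. We will check them in about ten untreated BALB/c nudes, with athymic nudes alongside if available. All tumors will be resected at 0.8–1 cm³. A longer time to surgery will be taken as a warning of smaller metastases. We will not rely on extended follow-up to recover a signal.

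**Tissue scoring.** Every lung will be imaged and then fixed, regardless of signal or appearance. A blinded reader will examine evenly spaced hematoxylin and eosin sections and record presence of tumor, number of foci and lesion size separately. Uncertain foci will be stained for a human tumor marker.

**Detection checks.** Imaging sensitivity will be reported as the fraction of histology-positive lungs that were luminescent. Negative blocks will be cut at further levels, and sampling will be made denser throughout if new foci appear.

**Sample size.** For control incidence a, treated incidence b and their mean m, 80% power at two-sided 5% significance requires, per arm:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Taking a = 0.50 and b = 0.20 gives 39 evaluable mice per arm. We will update this after the pilot and allow for surgical losses.

**Contingency.** If an imaging endpoint becomes essential, the experiment will return to athymic nudes.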